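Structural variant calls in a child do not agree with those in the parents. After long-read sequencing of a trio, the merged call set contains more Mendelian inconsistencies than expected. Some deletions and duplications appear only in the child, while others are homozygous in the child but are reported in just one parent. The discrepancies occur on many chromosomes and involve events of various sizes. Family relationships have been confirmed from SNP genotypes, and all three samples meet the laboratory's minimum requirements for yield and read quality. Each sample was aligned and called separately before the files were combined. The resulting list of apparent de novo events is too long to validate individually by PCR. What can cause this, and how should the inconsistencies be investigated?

The likeliest cause is calling each sample separately and then merging. A variant missing from a parent's file may simply have had too few supporting reads to be called, yet the merge can make it look like a reference genotype. That produces both apparent de novo events and homozygous children with only one carrier parent. True de novo SVs average well under one per genome, so nearly all of your list will be artefact.

The next cause is the same allele being described differently. Breakpoints shift in tandem repeats, and a duplication in one person may be called an insertion in another, so the records never merge. After that come genotyping errors from low local depth, especially heterozygotes called homozygous, and false calls in segmental duplications.

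Start by genotyping all three people at every site. With Sniffles2, write a file for each using --snf, supply the same --tandem-repeats annotation, and call the three files together. Alternatively, merge with Truvari or Jasmine and force-call that list in each BAM. Use the same reference and software versions throughout, keep missing genotypes distinct from reference ones, and treat a son's X and Y as haploid outside the pseudoautosomal regions.

Then view 20 to 30 remaining conflicts in IGV with all three samples together, ideally with reads tagged by haplotype. Variant reads in a parent indicate a missed call, a similar event nearby indicates failed merging, and only one parental haplotype being covered means the site is unresolved. Reference reads in a supposedly homozygous child suggest a wrong genotype. Also check whether the apparently noncarrier parent has a deletion spanning the site, which could leave the child hemizygous. For deletions and duplications over about 50 kb, compare binned depth across the trio, since Sniffles2 can miss these even in a well-covered parent.

For the de novo shortlist, require about five supporting reads in the child, at least 10 to 15 spanning reads in each parent covering both haplotypes, and absence from population SV catalogues. Set tandem repeats aside for a dedicated genotyper, and review candidates with one or two parental reads for mosaicism. That should leave a handful for PCR. If many persist, compare local haplotype assemblies across the trio.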